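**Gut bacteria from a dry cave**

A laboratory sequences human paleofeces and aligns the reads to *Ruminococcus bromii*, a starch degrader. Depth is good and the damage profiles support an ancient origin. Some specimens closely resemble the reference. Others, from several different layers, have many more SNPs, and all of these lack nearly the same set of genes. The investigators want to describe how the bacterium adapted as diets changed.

The telling detail is that excess SNPs and a shared set of missing genes occur in the same specimens. A second species would leave this pattern, because its conserved regions align with mismatches while genes it does not possess stay blank. Depth and damage cannot exclude it, since a relative can be equally abundant and equally old.

Dental calculus supplies the precedent. There, *Candidatus* Tannerella abscondita maps to *T. forsythia* but has neither prtH nor forsylisin, creating an illusion of later virulence gain. Nobody knows how common this is in other genera, so test the cave specimens as follows.

First, assemble and bin each specimen on its own, without a reference. Require completeness of 50% or more and contamination below 10%, and favor bins that meet 90% and 5%.

Second, gather genomes from the whole genus, including isolates and unnamed ancient and modern bins. Group these with yours at 95% average nucleotide identity, for instance using dRep. Check that each group forms a clade with both universal and species-derived marker genes. Groups at 93–95% identity may be merged if the tree fails to divide them, and a lone low-quality bin is weak evidence of a species. Display completeness and contamination alongside the tree to expose grouping by quality.

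Third, select one reference per group and map against them all together. Mark mixed specimens, regard those without assemblies as tentatively identified, and make one SNP alignment for each species.

Finally, annotate everything with one pipeline, construct a pangenome, and follow gene frequencies through the layers within each species. Verify absences by read mapping, because repetitive genes assemble badly. Genes near 35% GC may escape both methods. Examine relatives from other hosts too, since a gene found there favors loss over recent acquisition.

Only trends that survive this separation are candidates for dietary adaptation.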